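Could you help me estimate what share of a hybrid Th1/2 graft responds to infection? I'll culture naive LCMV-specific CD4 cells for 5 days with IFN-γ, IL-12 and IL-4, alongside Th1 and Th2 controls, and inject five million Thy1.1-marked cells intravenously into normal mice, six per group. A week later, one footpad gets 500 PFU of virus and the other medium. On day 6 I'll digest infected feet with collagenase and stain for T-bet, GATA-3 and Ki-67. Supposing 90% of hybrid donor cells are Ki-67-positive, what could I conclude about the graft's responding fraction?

I first need to ask which cells end up in the denominator. The graft is five million injected cells, but I would be counting donor cells recovered from an inflamed foot 13 days later. To get there, a cell or its ancestors had to survive transfer and, in most cases, meet antigen in the draining node, divide and migrate. Cells that never responded would mostly remain in the spleen, nodes and elsewhere. The foot therefore selects for the very property I want to measure.

Could that bias be small enough to ignore? I doubt it, because division also multiplies the responders. As a rough illustration, suppose 500,000 cells engraft. If only 1% respond and divide seven times, they produce 640,000 descendants, easily enough to supply the foot's donor population. If 80% respond, the foot could still be 90% Ki-67-positive. Many cells may well respond, since they share an antigen specificity, but this readout cannot separate those cases.

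I also wonder about Ki-67 left over from culture. Thirteen days should allow most of it to disappear from resting cells, so that worries me much less.

So I could conclude that 90% of the hybrid donor cells recovered from infected feet are cycling or recently cycled, but I could not estimate the graft's responding fraction. For that, I would label the cells with a division dye before transfer, confirm that they remain bright at infection, and sample draining nodes, other nodes and spleen around days 2 to 4, while generations are still resolvable. Dividing each generation's absolute count by two to the power of its division number gives an approximate precursor count, which I would compare with engrafted numbers in separate uninfected recipients. The medium-injected foot cannot supply that baseline, because it shares the infected animal's circulation.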